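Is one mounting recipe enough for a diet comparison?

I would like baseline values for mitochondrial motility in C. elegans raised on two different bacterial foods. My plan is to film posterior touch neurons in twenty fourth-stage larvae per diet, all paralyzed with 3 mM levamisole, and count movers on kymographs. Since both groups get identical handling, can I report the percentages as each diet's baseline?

No. In these larval neurons, 3 mM levamisole gives about twice the moving fraction seen with drug-free membrane restraint, even inside the same device. Identical dosing would leave you with two drug-altered percentages.

Hold the worms under a flexible PDMS silicone membrane instead, for example at 14 psi. Match pressure, axonal region and movement threshold between diets, checking that jitter stays below threshold and dim movers are equally detectable. Divide movers by total mitochondria in each larva. Collect both diets without levamisole, and report the values as baselines under that restraint.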